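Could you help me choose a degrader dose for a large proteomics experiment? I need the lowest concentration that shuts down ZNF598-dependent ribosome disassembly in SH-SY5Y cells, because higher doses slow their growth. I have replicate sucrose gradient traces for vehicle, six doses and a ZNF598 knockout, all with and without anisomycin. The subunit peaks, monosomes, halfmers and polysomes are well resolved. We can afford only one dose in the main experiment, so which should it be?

Most people would raise the dose until halfmers vanish, but anisomycin produces them even without ZNF598, so you would overdose. Instead, measure polysome loss and the gains in both 60S and 80S, as fractions of total ribosomal absorbance. For each, take Δ as challenged minus unstressed, then calculate 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout). Average those whose controls separate well beyond noise, and choose the lowest dose approaching 100% with an unchanged unstressed profile. This score is unvalidated for degraders, so confirm that your dose leaves knockout profiles unaltered.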